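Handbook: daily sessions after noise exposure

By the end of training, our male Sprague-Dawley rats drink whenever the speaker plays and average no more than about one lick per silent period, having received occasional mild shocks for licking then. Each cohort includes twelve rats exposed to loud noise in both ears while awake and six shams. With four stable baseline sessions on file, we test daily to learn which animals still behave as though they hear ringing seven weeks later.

1. Continue every rat's training shock schedule and current, including for shams. Removing shock weakens suppression and makes controls falsely positive.
2. Keep punishment limited so that tinnitus-like licking can survive. Use the lowest effective one-second shock on at most half of silent licks, sparing the first two seconds. Allow two per preceding band and ten per session at most.
3. Count rats consistently above their upper baseline limit in any band through weeks five to seven, since early changes often fade.
4. Confirm that shams stay suppressed, because supporting evidence is limited.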